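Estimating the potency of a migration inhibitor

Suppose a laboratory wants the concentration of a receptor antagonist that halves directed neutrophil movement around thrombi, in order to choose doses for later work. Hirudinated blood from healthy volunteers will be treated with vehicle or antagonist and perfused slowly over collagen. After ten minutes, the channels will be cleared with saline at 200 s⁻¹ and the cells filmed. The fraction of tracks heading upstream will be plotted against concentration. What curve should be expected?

Most people would fit a falling curve to these tracks and read off its midpoint. The curve is likely to be nearly flat, however, even for an effective compound. Healthy neutrophils crawl preferentially upstream in flowing blood, but this washout slows them and removes that bias. The vehicle control would have no upstream preference left to inhibit. Stopping the pump causes the same loss, so potency should be measured while whole blood continues to flow.

First, coat the channels with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C. Anticoagulate with hirudin at 525 ATU/mL, and add the dyes and treatments directly to the blood.

Second, perfuse at a wall shear rate of 100 s⁻¹ for the entire recording. This is the decisive step. Upstream crawling persists in blood at 200 s⁻¹, but fewer donors show clear thrombus-directed movement, and at 300 s⁻¹ most cells move downstream.

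Third, measure speed, angle to the flow and distance to the nearest thrombus. Compare the distances with random tracks matched for length and speed, expecting clear proximity in most, but not all, donors' vehicle channels.

If a wash is unavoidable, validate it before the dose series. For a few healthy donors, run two channels at the same shear rate and confirm an upstream bias. At ten minutes, switch one to the wash fluid and the other to more whole blood, then compare speed and direction at matched times. If only the washed cells decline, retain the blood. If both decline, examine elapsed time and the switch itself. If neither declines, the wash is acceptable for that window.

Finally, express each treatment's upstream bias relative to the same donor's vehicle channel. Unless the wash has passed its check, fit the curve and choose doses using only tracks recorded in flowing whole blood.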